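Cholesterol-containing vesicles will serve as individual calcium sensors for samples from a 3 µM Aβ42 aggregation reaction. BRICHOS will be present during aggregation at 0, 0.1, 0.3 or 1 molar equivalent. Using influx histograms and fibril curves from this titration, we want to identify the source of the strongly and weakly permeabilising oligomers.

We will compare each population's suppression with that predicted from the fibril kinetics. Any excess will suggest neutralisation, to be checked by dosing preformed aggregates. Ranking by BRICHOS sensitivity could reverse the assignments, since it can silence primary oligomers while only partly reducing secondary ones.

Three agreeing tests will therefore decide origin. Primary products should appear ahead of fibril growth, dwindle with 2% seeding and withstand an unrelated secondary-nucleation inhibitor. Secondary products should accompany growth, prevail after seeding and respond to that inhibitor. The titration alone will support no pathway claim.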